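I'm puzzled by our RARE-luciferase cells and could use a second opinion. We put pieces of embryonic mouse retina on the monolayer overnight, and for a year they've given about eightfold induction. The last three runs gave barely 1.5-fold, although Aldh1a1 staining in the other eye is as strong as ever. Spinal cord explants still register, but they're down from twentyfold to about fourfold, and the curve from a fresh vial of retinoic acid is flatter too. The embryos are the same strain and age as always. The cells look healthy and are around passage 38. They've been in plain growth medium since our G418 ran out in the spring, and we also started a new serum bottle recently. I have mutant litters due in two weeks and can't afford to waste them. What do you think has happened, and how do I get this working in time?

My best bet is that the reporter line has drifted. Months without G418 at high passage allow cells that have silenced or lost the construct to take over. The flatter curve with fresh retinoic acid and the weaker spinal cord response both point to the assay, so your retinas are probably fine. The serum is the other serious suspect, because retinoids in it can raise the baseline and compress fold induction.

Check the raw counts from your old and new runs today. A higher baseline with a similar maximum suggests serum, whereas a falling maximum suggests the cells. If everything has sunk towards the blank, try fresh luciferase substrate too.

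Either way, order G418 and thaw your earliest vial now. Let the cells recover for a day or two, then restore selection at the line's usual dose. In about a week, compare early and current cells in the new serum and either the old lot or charcoal-stripped serum. Run vehicle and 10 pM to 1 µM retinoic acid in triplicate, under dim light. Then confirm the best combination with wild-type retina around day ten, so arrange those embryos now. Leave G418 out of the cocultures, and freeze plenty of vials once the response is back.

If you have no frozen stock, request cells from another lab today and reselect yours meanwhile. Reselection may only partly work, since resistant cells can still silence the reporter, and subcloning will take too long.

I'd commit the mutants only once wild-type retina is back near eightfold, with littermate controls and a standard curve on every plate. If it isn't ready, snap-freeze one retina per embryo and keep it dark at -80 °C for retinoic acid measurement by LC-MS/MS, asking the facility how many need pooling. Fix the other eye so that each embryo still gives you histology.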